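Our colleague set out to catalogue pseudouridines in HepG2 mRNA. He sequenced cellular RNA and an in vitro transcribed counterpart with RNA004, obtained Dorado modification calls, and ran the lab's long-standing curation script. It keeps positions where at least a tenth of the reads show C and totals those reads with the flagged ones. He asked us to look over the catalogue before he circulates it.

Circulated now, this catalogue would omit real sites, because RNA004 often barely miscalls even fully modified positions. It could also count variants and mismapped reads as pseudouridine. He should drop both C rules and exclude variants. At positions with at least 20 reference-matching, classified reads, he should take Dorado's modified fraction, subtract the same 9-mer's rate in his identically processed unmodified RNA, and keep values reaching 20%. High confidence requires independent support. Experience elsewhere is mixed, so he should check key sites using matched modified and unmodified oligonucleotides.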